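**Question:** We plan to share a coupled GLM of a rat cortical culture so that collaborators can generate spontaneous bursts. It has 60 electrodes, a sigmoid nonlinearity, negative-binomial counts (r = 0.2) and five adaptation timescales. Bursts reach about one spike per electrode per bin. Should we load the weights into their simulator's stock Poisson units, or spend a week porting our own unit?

**Best answer:** The stock option changes the randomness inside a feedback loop. When self-sustaining activity sits near a ceiling, upward fluctuations add little, while downward ones can knock it out. Quieter noise can therefore keep it going.

Your bursts are probably such a state, with runs of empty bins supplying the knocks. At a mean of one, 70% of your bins are empty, against 37% under Poisson, so your collaborators would overestimate how long the culture stays active.

Negative-binomial noise seems mainly to end bursts rather than start them. With unchanged weights, expect Poisson bursts to stay frequent and last longer. Refitting under Poisson tends to make them very sparse instead. So port your unit, sampler included: draw g from Gamma(shape 0.2, scale 5) independently per electrode and bin, then sample Poisson(gλ), where λ is the predicted mean.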